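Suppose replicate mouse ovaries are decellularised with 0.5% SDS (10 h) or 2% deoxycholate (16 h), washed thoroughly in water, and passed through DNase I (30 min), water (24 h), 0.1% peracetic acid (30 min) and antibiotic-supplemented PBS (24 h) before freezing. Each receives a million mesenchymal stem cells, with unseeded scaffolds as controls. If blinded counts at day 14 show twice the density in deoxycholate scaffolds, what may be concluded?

My first thought is that detergent could linger and kill the seeded cells. SDS binds protein tightly, so this could favour deoxycholate regardless of matrix quality. But a mouse ovary is only a millimetre or two across, and I roughly estimate that free detergent diffuses out over hours. These get thorough washing, another day in water and a day in PBS, followed by dilution in culture medium, where any serum albumin binds detergent. To halve the population, a substantial reservoir would have to survive all that and still release toxic amounts. I can't exclude bound traces, but I doubt they dominate.

I also wonder whether the later steps treat the two scaffolds differently. Deoxycholate can precipitate with acid or with divalent ions in DNase buffer, and SDS can inactivate DNase. Both need appreciable carryover, and the water wash comes first. Peracetic acid can oxidise matrix and freezing can open pores, but both groups receive these treatments, and the PBS soak clears the oxidant. Leftover mouse nuclei would have to make up half the deoxycholate count to explain the result, which would be obvious in the unseeded controls.

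Then there is the denominator, since a shrunken scaffold can look denser without holding more cells. Explaining the whole difference would take half the section area, or about 30% less width, which should be evident on the same slides. Nothing given suggests that.

I would conclude that this deoxycholate protocol yields scaffolds that support better stem cell repopulation at day 14 than this SDS protocol, by about twofold in density. Gentler treatment of the matrix proteins is a plausible reason, but the counts don't establish it or separate attachment, survival and proliferation. The finding applies to these concentrations and exposure times, and it doesn't yet show ovarian differentiation or follicle support.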